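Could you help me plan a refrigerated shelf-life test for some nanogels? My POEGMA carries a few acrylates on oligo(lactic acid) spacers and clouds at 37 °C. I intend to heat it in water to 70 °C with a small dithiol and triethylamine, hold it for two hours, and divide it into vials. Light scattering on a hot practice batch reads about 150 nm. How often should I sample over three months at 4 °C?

Most people would fill the vials straight away, but these particles may dissolve in the refrigerator. Collapse from water can give small aggregates without effective crosslinking, probably because the reagents stay outside.

Instead, dissolve polymer, dithiol and catalytic triethylamine together in tetrahydrofuran, at one thiol per acrylate. Promptly drip this into three volumes of vigorously stirred deionized water at 70 °C, vented in a hood, and hold for two hours. Evidence covers only one copolymer, so confirm that particles still scatter when cold. Then sample on day one, weekly for a month, and monthly thereafter.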